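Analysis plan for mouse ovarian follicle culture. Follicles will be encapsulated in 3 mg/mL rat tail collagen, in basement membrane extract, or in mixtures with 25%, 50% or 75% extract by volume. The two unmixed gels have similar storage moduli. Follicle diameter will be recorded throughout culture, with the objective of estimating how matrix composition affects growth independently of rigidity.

Growth comparisons will be conditional on the measured stiffness of each matrix, because agreement between ingredients does not guarantee agreement among mixtures. Dilute oligomeric collagen loses stiffness when blended with 50% or 75% of an equally stiff Matrigel. This is not established for our stronger, conventional collagen, so we will test it directly.

An equivalence margin will be recorded before any measurement. Storage modulus, G′, will then be obtained in triplicate for all five matrices, with the 50% mixture tested first and one extract lot used throughout. Samples will gel on the rheometer for 30 minutes at 37 °C, the culture gelling temperature, before reading at 1 Hz and 1% strain. Non-significance will not count as equivalence. Final concentrations and confocal reflection images of fibrils will accompany the results.

For mixtures that are too soft, we will attempt a correction with stronger stock, holding final collagen at 3 mg/mL, and retest to see whether it works. Contrasts within the margin will be reported as stiffness-matched. All others will be reported as confounded by stiffness.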